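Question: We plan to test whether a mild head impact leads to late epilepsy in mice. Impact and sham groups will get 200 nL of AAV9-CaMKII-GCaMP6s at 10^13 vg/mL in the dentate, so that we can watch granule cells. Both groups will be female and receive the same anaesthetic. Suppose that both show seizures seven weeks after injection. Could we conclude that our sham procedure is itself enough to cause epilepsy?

Best answer: Your shams share more than the procedure, because they also carry the probe. When a probe acts on its target, even the control group is a treated group. Cell biologists meet this with SiR-actin, a stain that can make HeLa cells bleb, probably by stabilising their actin.

Here the indicator can generate the very outcome you are scoring. You could wrongly blame the sham procedure, and the raised background could obscure a real effect of impact.

Strong GCaMP6s or jGCaMP8s expression in granule cells can cause generalized seizures, typically 6–8 weeks after injection, so your conclusion wouldn't follow. Give up some sensitivity and use GCaMP6f, which rarely does so, at the lowest usable dose from a full-length pilot. It isn't proven inert, so add impact and sham groups expressing only GFP. Record video-EEG for 24–48 hours weekly throughout. If the sham procedure is responsible, seizures should appear in GFP shams too.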